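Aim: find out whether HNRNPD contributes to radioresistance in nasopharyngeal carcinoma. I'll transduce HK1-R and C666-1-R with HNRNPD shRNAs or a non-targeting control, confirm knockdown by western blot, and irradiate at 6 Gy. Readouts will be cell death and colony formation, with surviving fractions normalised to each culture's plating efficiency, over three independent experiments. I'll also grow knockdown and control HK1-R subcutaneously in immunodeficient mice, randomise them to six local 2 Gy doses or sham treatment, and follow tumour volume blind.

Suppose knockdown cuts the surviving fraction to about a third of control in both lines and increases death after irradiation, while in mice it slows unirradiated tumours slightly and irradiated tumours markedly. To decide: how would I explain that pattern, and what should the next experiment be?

Your clonogenic result carries the most weight. Normalising to each culture's plating efficiency accounts for the baseline cost of knockdown, so a threefold drop means that fewer cells survive the radiation itself. The extra death after irradiation points the same way.

One alternative is that the shRNAs silence something else. A non-targeting control can't exclude this, and the second cell line helps little because a hairpin carries its off-targets with it. However, provided your different hairpins agree, each would have to hit an unintended radiosensitising target, which is much less likely than their shared target being responsible. It would become a serious concern if only one worked despite similar knockdown.

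I also considered whether slower growth alone could explain the mouse result. A small difference in growth rate does compound over time, but your sham arms measure that, and a slight slowing is unlikely to produce a marked effect after irradiation, especially given the clonogenic data. Comparing the radiation-induced growth delay within each group, in units of its own doubling time, will put a number on it.

I would read the pattern as HNRNPD contributing to radioresistance in these models, largely within the tumour cells, with a minor role in unstressed growth. Because it binds RNA and regulates mRNA stability, a reasonable hypothesis is that it shifts the expression of survival or repair genes after damage, although these data don't identify the route. Next, restore shRNA-resistant HNRNPD at near-endogenous levels, alongside empty vector and an RNA-binding mutant, and repeat the clonogenic assay over 0 to 8 Gy, bearing in mind that there are four isoforms. Rescue by wild type alone would confirm specificity and justify looking for bound transcripts after irradiation. A parallel γH2AX time course would help separate impaired repair from a lowered threshold for death.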